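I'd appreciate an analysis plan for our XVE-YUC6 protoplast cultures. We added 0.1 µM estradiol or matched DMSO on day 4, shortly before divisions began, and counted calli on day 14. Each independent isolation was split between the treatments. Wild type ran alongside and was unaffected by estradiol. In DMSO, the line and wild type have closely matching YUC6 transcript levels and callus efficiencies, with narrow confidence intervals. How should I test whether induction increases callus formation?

Compare estradiol with DMSO within your line. That comparison misleads when an uninduced construct leaks enough to change the phenotype already, but your DMSO cultures match wild type in both transcript and callus, so they are a sound baseline.

Divide calli by protoplasts plated, averaging any subsamples within wells. Calculate the estradiol minus DMSO difference for each isolation, run a paired t-test, and report the mean difference with its confidence interval. A reliably positive difference supports the conclusion that inducing YUC6 promotes callus at this dose and time.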